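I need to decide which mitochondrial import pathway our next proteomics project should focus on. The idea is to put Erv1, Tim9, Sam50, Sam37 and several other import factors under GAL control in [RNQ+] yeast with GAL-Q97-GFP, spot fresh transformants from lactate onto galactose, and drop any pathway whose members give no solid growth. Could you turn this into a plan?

Suppressors co-induced with Q97 give only scattered colonies when spotted from lactate, so your rule would eliminate pathways containing real hits. A night in galactose makes their rescue uniform without rescuing inactive candidates.

Shift all cultures, including empty vector and Hsp104, into 2% galactose overnight. Spot matched tenfold dilutions on galactose and glucose, and select factors that beat the preinduced vector. On any direct plates, tally stray colonies against vector too, since they are gene-dependent. Choose your pathway from the hits that survive retransformation and retain Q97 expression.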